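This method estimates total metabolite concentrations from proton CPMG spectra of unextracted plasma or protein-rich urine. Uncorrected plasma concentrations typically read up to 30% low, though phenylalanine can read a third low and lysine half.

Interaction with proteins such as albumin both weakens and broadens the peaks. A shorter T₂ widens a line and speeds its decay during the echo train, so excess width predicts the loss. The broadening probably reflects fast exchange between free and bound molecules.

At 600 MHz with an 80 ms echo train and added formate and TSP, correct each resolved peak as follows, using full widths at half maximum in Hz:

`Shim = sample formate width − standard formate width`

`Broadening = sample metabolite width − Shim − standard metabolite width`

`Total = Visible concentration × (0.567 × Broadening + 0.9984)`

Take standard widths from well-shimmed, protein-free solutions under matching conditions. A broadening of 0.50 Hz turns 100 µM into 128 µM. Expect corrected values within about 10% of the total. Calculate factors for each sample, which is slightly more accurate than using a pooled factor for plasma creatinine.

TSP loses signal with albumin, making it unsuitable as the concentration reference. One option is to use formate for both concentration and shim. Mix 400 µL of sample with 200 µL of 0.1 M phosphate (pH 7.4), 50 µL of 0.75% TSP in D₂O and 10 µL of 240 mM formic acid.

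The correction holds for chemically diverse metabolites, up to factors of about 2.5 in albumin solutions. Heavily overlapped or missing peaks need another assay, and strong binders such as tryptophan, hippurate and indoxyl sulfate can vanish in plasma. Glycine and taurine leave little to correct in albumin solutions, although glycine can read about 10% low in plasma.

For other instruments, echo times or sample types, or samples lacking added formate or TSP, first compare nonvolatile metabolites in a few intact samples and in methanol-extracted aliquots containing a recovery standard. Keep uncorrected values if they agree within about 10%, and otherwise adopt the correction if it closes the gap.

If a gap remains at other settings, first try recalibrating the empirical slope instead of rescaling it from theory. Titrate 0–18 g/L albumin into 6.025 mM TSP containing formate, then regress the ratio of protein-free to observed TSP area against shim-corrected broadening. Without added formate, try the endogenous formate peak, if measurable, for shim correction only.

By default, add formate and TSP to new samples, use the stated settings and correct every resolved peak in each sample.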